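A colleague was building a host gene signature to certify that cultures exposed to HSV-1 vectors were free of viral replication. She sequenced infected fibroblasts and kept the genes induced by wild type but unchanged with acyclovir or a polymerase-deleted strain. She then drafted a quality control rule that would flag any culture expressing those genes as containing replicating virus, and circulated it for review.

This rule could reject cultures in which nothing replicates. Both controls also lower total viral RNA, so some selected genes may simply follow viral expression. First test an ICP4 mutant, which transcribes heavily, and verify by qPCR that its genome does not amplify. Discard every gene it induces, after confirmation by another assay. Compare viral reads per million spike-in reads across conditions, spiking equal total RNA before ribodepletion and checking rRNA stability. The remaining genes may truly report replication, but stay provisional unless a nonreplicating control reaches inducing viral RNA levels.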